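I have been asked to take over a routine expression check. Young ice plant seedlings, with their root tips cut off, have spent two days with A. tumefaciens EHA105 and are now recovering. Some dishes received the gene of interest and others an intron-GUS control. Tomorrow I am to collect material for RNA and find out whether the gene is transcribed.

A quick prep from the wounded roots could make me call a good construct silent. The cut increases how many seedlings express, but it does not tell me where. With EHA105 in this plant, I should expect expression mostly in cotyledons and no GUS stain in roots. Using entire seedlings would probably weaken the signal. So I will pool cotyledons alone, blot them and freeze them immediately. The pattern is only thinly documented, so I will stain the control seedlings whole and see where they turn blue before trusting any negative RT-PCR.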